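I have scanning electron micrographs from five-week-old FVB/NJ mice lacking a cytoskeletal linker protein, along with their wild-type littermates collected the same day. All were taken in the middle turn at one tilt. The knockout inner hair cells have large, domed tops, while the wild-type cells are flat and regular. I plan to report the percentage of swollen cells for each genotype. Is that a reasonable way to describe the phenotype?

Normal inner hair cell surfaces can change with age in FVB/NJ mice, gaining area and a small knob by about four months. Judging such animals against young controls exaggerates damage. Your mice are all five weeks old, however, so that change cannot explain the domes, and your plan is sound. Set the limits of normal from the littermates, score with genotypes hidden, and calculate 100 times swollen cells divided by cells examined for each mouse. Count bundle defects separately, and report the excess swelling as a knockout phenotype.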